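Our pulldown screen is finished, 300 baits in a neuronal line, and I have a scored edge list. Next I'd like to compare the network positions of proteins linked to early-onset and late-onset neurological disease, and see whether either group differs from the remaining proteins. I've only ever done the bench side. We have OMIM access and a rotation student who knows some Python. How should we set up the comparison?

Compare each group with random proteins matched on how they entered your screen, because baits collect more edges simply by being baits.

1. Have the student build an undirected graph in NetworkX, using one identifier type and your scoring method's usual cutoff. Remove contaminants, duplicates and self-loops.
2. Take confirmed genes from OMIM and onset from its clinical synopses or HPO. Fix the age boundary beforehand, and keep genes spanning both groups separate.
3. Count baits and prey-only proteins in each group. With fewer than about 20 per group, treat results as exploratory.
4. Choose a few measures in advance, such as degree, betweenness and edges within the group. Analyse baits and preys separately for the first two.
5. Draw 10,000 control sets from your network's non-disease proteins, matched on bait status and abundance in your line. Also match degree, except when testing degree itself.
6. Compare early with late by shuffling onset labels within those matching categories. Report effect sizes and Benjamini-Hochberg corrected p-values.
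7. Give each group function-matched controls too, since complexes are densely connected and metabolism sparsely, regardless of disease. Proteins have several functions, so swap them in and out of 1,000 random sets until the counts of broad GO process terms match. Report both comparisons, as a difference that disappears may just reflect function.

Repeat at a stricter cutoff and without the largest complex. Check essentiality too, since early-onset genes are often essential, which could explain a difference.

If the baits were chosen for disease relevance, the network partly reflects that choice, so confirm any finding in a systematic map such as BioPlex.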